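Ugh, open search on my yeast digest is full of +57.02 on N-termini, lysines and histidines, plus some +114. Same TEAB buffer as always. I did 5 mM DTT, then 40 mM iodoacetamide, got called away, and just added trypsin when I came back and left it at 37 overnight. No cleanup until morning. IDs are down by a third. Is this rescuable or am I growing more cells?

You can probably rescue IDs, but I'd regrow for quantitative work. This is overalkylation: 5 mM DTT left most of the iodoacetamide free to react overnight, and +114 is two additions. It's irreversible.

1. Desalt any remaining digest now to stop further reaction.
2. Search again with variable carbamidomethylation on peptide N-termini, lysine and histidine, keeping cysteine fixed. Allow three missed cleavages, since modified lysines resist trypsin. Expect only partial recovery because the signal is split between forms.
3. Check whether +114 persists, and include it if so, but don't interpret it as ubiquitin diglycine, which has the same mass.

If that isn't enough, use spare lysate or grow more cells. Use 5 mM DTT, then 15 mM iodoacetamide for 30 minutes in the dark at room temperature, and quench with another 10 mM DTT before trypsin. After quenching, it's safe to get called away.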